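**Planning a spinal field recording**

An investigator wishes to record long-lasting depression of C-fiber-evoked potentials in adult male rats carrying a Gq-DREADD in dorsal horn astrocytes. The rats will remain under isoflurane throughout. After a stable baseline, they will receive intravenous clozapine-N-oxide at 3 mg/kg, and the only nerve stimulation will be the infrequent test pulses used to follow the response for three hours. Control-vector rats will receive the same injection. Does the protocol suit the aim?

It does. Activating these astrocytes in an untouched, anesthetized rat causes trouble when the goal is later mechanical hypersensitivity, which calls for awake dosing, or synaptic strengthening, which calls for paired Aβ stimulation. Here the goal is depression, and clozapine-N-oxide alone weakens C-fiber synapses for hours in anesthetized males. Adding a touch-fiber train would reverse the very change being sought. The investigator should proceed as planned, normalize the potentials to each rat's baseline, and compare their time course with that of the control-vector group.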